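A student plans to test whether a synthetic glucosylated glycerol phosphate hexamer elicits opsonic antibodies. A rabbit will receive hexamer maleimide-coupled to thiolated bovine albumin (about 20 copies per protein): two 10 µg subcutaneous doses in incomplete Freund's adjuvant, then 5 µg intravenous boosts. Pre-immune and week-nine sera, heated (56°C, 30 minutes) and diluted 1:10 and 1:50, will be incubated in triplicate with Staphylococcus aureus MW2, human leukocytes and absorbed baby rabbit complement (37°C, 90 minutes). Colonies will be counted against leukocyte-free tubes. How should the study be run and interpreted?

The antibody of interest starts with the conjugate. Albumin supplies T-cell help, while the hexamer mimics the glycerol phosphate backbone of staphylococcal lipoteichoic acid. Much of the response will go to albumin and linker, so could those antibodies, or the adjuvant, produce killing that is credited to the hexamer? They would have to coat the bacteria appreciably, and S. aureus makes neither albumin nor the linker. Incomplete Freund's adjuvant contains no mycobacteria to raise cross-reactive antibodies. This is therefore an unlikely source of substantial killing. Bovine albumin and calf serum should simply be left out of the assay buffer, where immune complexes could consume complement.

The serum also carries any natural antistaphylococcal antibody. The pre-immune sample measures that background, and competition with free hexamer can distinguish a vaccine response from an incidental rise over nine weeks. Heating removes the serum's own complement activity while sparing IgG, and the absorbed complement supplies every tube equally.

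Finally, bacteria can disappear from the count by clumping as well as by dying. Leukocyte-free tubes containing the same serum at the same dilution share that agglutination, so it largely cancels. Thorough resuspension, with leukocyte lysis before plating, recovers live bacteria that would otherwise remain with the cells.

The study can run as planned. Killing is calculated as 100 × (1 − colonies with leukocytes/colonies without), separately for each serum and dilution. Clearly greater killing with week-nine serum indicates induced opsonic antibodies, most plausibly against the hexamer, and inhibition by free hexamer would confirm that assignment. A positive result shows opsonic activity against MW2 in vitro, without establishing protection. A negative result calls for an ELISA against hexamer on an unrelated carrier and linker, to separate a poor response from antibodies that bind but do not opsonise.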